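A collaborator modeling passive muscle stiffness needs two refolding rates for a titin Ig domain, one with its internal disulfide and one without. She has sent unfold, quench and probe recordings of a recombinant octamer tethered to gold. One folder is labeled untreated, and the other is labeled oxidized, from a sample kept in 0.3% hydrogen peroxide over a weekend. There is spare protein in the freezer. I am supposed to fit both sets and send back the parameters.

Before fitting anything, I need to know whether the second sample really contains disulfides. A weekend in peroxide can leave most buried cysteines untouched. I would then be fitting reduced protein twice, and her model would say oxidation hardly affects stiffness.

The first unfolding pulses will tell me. Between 100 and 170 pN, reduced domains extend about 26 nm and bonded ones about 6 or 10 nm. I'll divide shortened events by total unfoldings, using pulses sufficient to open reduced domains and ignoring late rearrangement steps near 4 or 17 nm.

If long steps dominate, I'll remake the sample with a catalyst. Spare protein, freed of EDTA and reductant, goes into 1 mM CuCl₂ and 0.3% peroxide overnight, at room temperature if a chilled aliquot converts poorly. Tethering thiols are then regenerated with ice-cold 20 mM TCEP for 30–60 minutes, which spares protected bonds, and the reagents are removed by size exclusion into EDTA-containing buffer.

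The recipe has a short track record, so I'll recount steps and check mass and aggregation before extracting any rates.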